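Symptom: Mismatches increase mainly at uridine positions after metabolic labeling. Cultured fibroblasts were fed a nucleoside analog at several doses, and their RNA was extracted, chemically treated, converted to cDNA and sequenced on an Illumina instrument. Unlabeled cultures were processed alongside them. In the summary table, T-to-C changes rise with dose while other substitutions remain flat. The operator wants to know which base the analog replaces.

Interpretation: The analog most likely replaces uridine. A pooled rise at U is ambiguous in R9.4.1/Guppy direct RNA sequencing, where modified cytidine can also produce it and sites must be ranked against controls. These reads come from Illumina sequencing of cDNA, so that pore and caller bias cannot apply.

Action: Use the summary table as usual. Mask known genetic variants, divide T-to-C counts by total coverage at reference T on the transcript strand, and subtract the unlabeled rate. Report uridine if the increase clearly exceeds variation among unlabeled cultures.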